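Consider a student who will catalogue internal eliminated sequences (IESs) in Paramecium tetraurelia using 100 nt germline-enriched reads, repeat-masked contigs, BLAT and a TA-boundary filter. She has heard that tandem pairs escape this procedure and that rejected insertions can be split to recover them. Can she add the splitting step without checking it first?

No. The loss itself is real: this procedure misses roughly 5% of IESs, including pairs separated by one or a few retained nucleotides. Splitting, however, helps only if pairs reach the filter as merged insertions, and that is one possible fate alongside removal by masking or failure to assemble. Nor do pairs account for every miss.

She should first locate excess alignment ends in reads mapped to the somatic reference, then examine a few dozen sites lacking calls at each pipeline stage. Known or simulated pairs, with matched single IESs, should undergo the same examination.

If merged pairs turn up among the rejects, splitting is the first remedy to test. Each solution must contain two TA-bounded deletions around a retained spacer and regenerate the somatic sequence exactly, with 26 bp as the working minimum per deletion. Adoption requires recovered test pairs, unsplit single controls, and confirmation of sampled real splits by spanning reads or sequenced PCR products from independent DNA.

Until those conditions are met, she should leave splitting off and report read-only sites as candidates beside her assembly catalogue.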